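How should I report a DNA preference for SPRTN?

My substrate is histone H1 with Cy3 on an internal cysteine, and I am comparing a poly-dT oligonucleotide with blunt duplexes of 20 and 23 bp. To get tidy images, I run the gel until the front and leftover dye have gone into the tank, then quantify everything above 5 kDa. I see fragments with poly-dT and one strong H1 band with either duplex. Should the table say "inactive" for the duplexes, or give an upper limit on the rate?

Your 5 kDa cutoff excludes the main product expected with those duplexes. They can activate SPRTN to release roughly 2 kDa from H1's C-terminus. That peptide carries none of your internal Cy3 and may well end up in the tank, while the labeled remainder can overlap uncut H1. Neither table entry is justified yet.

Move the label to a lone cysteine at the extreme C-terminus, and get rid of free dye before the reaction. Use a Tris-Tricine gel, keep the front on it, and scan all the way down before staining. Changing the gel alone will not make an unlabeled peptide fluoresce.

A good starting mixture is 2 µM SPRTN, 1 µM H1 and 2.7 µM purified DNA in 150 mM NaCl, pH 7.4, followed for two hours at 30°C. Report activation whenever a product of any size accumulates beyond the minus-DNA and minus-enzyme lanes, and use a catalytically dead mutant to check for contaminating proteases.

For the table, fit the fraction of starting full-length fluorescence to F(t) = P + (1 − P)exp(−kt), where P is the plateau. List k(1 − P) and fragment sizes in separate columns.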